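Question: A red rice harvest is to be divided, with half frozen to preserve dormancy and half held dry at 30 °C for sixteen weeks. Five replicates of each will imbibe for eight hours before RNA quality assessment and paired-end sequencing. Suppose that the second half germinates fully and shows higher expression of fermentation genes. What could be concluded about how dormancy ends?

Model answer: The final incubation is matched, but the long wait before it is not. Tissue can retain a state acquired earlier, so common conditions do not ensure a common starting point. Fat from fasted rats, for instance, fails to show a hormone response seen in identically cultured fat from fed rats, probably because a signalling protein is scarce.

Here warm storage both releases dormancy and ages the seed. Fermentation genes might rise during recovery from that ageing and be wrongly named as drivers of germination.

Such seeds have RNA Integrity Numbers (RINs) around 6–7, against 8–9 when dormant, despite full germination and early rehydration. Damage is a probable contributor. Since RIN tracks dormancy status, simply regressing it out risks erasing real differences. I would add eight days at 10 °C for both halves, giving a second low-RIN group. If only the briefly imbibed afterripened seeds diverged, that would argue against a degradation artefact, although I would still report storage recovery as an alternative to dormancy release.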